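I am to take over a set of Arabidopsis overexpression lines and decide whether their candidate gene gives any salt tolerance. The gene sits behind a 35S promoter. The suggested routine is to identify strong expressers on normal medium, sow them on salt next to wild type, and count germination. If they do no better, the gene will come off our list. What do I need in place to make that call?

I need to know whether the transcript is there while the seeds are facing salt. The suggested routine cannot tell me, because strong 35S expression on normal medium can largely disappear under stress. This is known for willow SmAP2-17 in Col-0, where it is the likely reason protection is hidden, so I should check my own gene before discarding it.

First, I will sow wild type and at least three independent lines on control and salt media, with three biological replicates each. The RNA samples must match the assay in dose, stage and timing. For germination on 100 mM NaCl, I can harvest at 48–72 hours.

Next, I will run qRT-PCR with reference genes that stay stable on salt and work out ΔCt = Ct(transgene) − mean Ct(references). Each line then gets a retention value of 2^−(ΔCt on salt − ΔCt in control). A value near one means that expression holds, and a rise of two cycles would mean that a quarter remains. I will judge any fall against the scatter among replicates.

If some lines hold their expression, I will start with those having the lowest ΔCt on salt and read their phenotypes as usual.

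If every line drops, a negative result is inconclusive. I would then test an unrelated reporter with the same promoter and terminator. A falling reporter would point to those shared parts, and a steady one would point to my transcript.

With a steady reporter, I would search my transcript for sites complementary to stress-induced Arabidopsis microRNAs, disrupt them with synonymous changes and make new lines. A microRNA is only one possible cause, and recoding is workable without having been shown to beat other remedies. I would assay native, recoded and wild-type plants together on both media.

My report will give retention beside germination, and I will strike the gene off only if it fails to help while its transcript persists.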